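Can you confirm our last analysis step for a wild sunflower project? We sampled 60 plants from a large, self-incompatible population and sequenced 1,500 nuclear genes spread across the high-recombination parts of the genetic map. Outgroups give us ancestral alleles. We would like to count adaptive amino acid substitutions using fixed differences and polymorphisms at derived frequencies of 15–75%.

Polymorphisms provide a fair baseline when their replacement-to-silent ratio matches that of non-adaptive fixations. Without recombination, sweeps fix mildly harmful passengers, and dropping high-frequency variants conceals this and inflates apparent adaptation. Your genes lie in highly recombining regions of an outcrosser, so favoured alleles shed such passengers and your window can stay.

Calculate a = kA − kS × PA/(PS + 1), where kA and kS are replacement and silent fixed differences, and PA and PS are the matching polymorphism counts at 15–75%. Resample genes to obtain an interval.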